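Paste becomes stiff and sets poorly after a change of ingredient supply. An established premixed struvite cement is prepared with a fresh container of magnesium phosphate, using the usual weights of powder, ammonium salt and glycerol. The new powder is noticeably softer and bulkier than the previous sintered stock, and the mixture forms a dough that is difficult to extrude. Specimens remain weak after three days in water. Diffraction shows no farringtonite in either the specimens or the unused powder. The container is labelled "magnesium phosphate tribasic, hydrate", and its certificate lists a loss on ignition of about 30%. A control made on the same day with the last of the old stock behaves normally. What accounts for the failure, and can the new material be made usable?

The new material is a hydrated magnesium phosphate, whereas the recipe depends on the anhydrous, sintered phase, farringtonite. It can very probably be made usable by firing. The label, the 30% ignition loss and the absence of farringtonite in the unused powder all agree, and the normal control clears the other ingredients.

The fine, bulky hydrate takes up much more glycerol than dense sintered grains, which explains the dough. Each weighed portion also supplies only about 70% of the intended magnesium phosphate, so the salt ratio is wrong, and the powder reacts differently and packs too poorly to form a strong matrix. Correcting the weight or adding glycerol will not restore the original cement.

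Fire a trial batch in alumina using the schedule for the old stock. If that is unknown, heat at 2 to 3 °C per minute, hold for an hour or two near 400 °C to release water gently, then sinter at 1050 to 1100 °C for about five hours. Avoid going much hotter, as it melts a little below 1200 °C. Allow at least 145 g of hydrate per 100 g of product, plus milling losses. Crush and mill the cake to the old particle size, then store it dry.

Confirm farringtonite by diffraction before making paste, because commercial hydrates are not always stoichiometric. Pyrophosphate indicates a magnesium deficit, corrected by refiring with a little Mg(OH)2. Free MgO indicates an excess, which speeds setting and can be corrected by refiring with MgHPO4·3H2O. Then mix at the usual weights and compare extrusion, setting time, struvite content and three-day strength with the control. If the phase is right but the paste is still stiff, shorten the milling.

Should the lot prove inconsistent, fire a 2:1 molar mixture of MgHPO4·3H2O and Mg(OH)2 on the same schedule, or buy anhydrous material with its phase confirmed. Keep any remaining traces of the old powder as a reference.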